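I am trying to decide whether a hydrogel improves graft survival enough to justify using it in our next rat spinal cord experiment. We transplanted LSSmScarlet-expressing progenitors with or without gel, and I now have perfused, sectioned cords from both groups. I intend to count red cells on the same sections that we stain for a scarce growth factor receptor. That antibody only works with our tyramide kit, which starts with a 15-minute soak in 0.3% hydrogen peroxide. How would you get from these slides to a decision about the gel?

Your decision depends on grafted cells staying visible, and the kit's first step threatens that. Even 0.3% peroxide for 15 minutes can quench LSSmScarlet completely, making successful grafts look empty. Partial quenching would preferentially hide weak expressers.

1. Pilot the stain without the soak. Include a section given tyramide but no HRP conjugate to reveal endogenous activity. Well-perfused cord may show little.
2. Keep development short. Tyramide buffer itself typically contains 0.0015–0.003% peroxide, and reporter survival at that dose is not established.
3. Image the same cells before and after the whole procedure at fixed settings, with a buffer-only section for reference. Calculate retention as (intensity after − background after) / (intensity before − background before), and check that dim cells are still detected.
4. If background makes the soak essential, or development costs you cells, count from images taken before staining and register them to the receptor images.

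Then apply one procedure to both groups and compare surviving cells per rat. Base the hydrogel decision on that difference and its confidence interval.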